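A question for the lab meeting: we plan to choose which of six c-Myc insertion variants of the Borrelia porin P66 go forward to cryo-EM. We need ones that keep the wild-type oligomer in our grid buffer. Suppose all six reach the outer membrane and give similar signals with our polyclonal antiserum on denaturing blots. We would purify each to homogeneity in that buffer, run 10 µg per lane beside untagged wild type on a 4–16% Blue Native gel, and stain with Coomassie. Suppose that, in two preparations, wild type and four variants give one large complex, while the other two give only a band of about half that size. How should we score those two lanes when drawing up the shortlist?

All six variants reach the outer membrane, all are purified in the grid buffer, and two reproducibly run at about half the size of wild type. The straightforward reading is that those two fail to keep the oligomer and should drop off the shortlist.

For that reading to be wrong, the two would have to be intact in the tube and look smaller only on the gel. The most plausible route is that Coomassie dye, by displacing detergent and adding charge, pulls apart a complex weakened by the insertion. That can happen in Blue Native electrophoresis. However, wild type and four other insertion variants survive the same treatment, so even this explanation would make the two the more fragile candidates. With four others available, that is little reason to spend microscope time on them.

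Could the tag simply change mobility? A c-Myc epitope adds little over a kilodalton, and its charge is small beside that of the bound dye. It is unlikely to halve the apparent mass, especially when four variants carrying it run normally. Bound detergent and lipid do distort apparent masses, so I would not assign a subunit count, but the comparison with wild type in the same buffer remains useful.

Could a large complex be present but invisible? That would be a concern if detection depended on an antibody reaching a possibly buried epitope. Here you are staining 10 µg of pure protein with Coomassie, so a substantial population should show. Proteolysis is also a weak explanation given the similar denaturing blots and homogeneous preparations, and it would hardly recommend a construct anyway. Agreement between two preparations makes a handling accident unlikely.

I would score both lanes as negative for retention of the wild-type complex under the tested conditions, and shortlist the other four. Record them as showing a smaller species on Blue Native, without claiming that they cannot assemble in the membrane. I am confident in that selection, though less sure exactly what the smaller species is, and you do not need to settle that before making grids.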